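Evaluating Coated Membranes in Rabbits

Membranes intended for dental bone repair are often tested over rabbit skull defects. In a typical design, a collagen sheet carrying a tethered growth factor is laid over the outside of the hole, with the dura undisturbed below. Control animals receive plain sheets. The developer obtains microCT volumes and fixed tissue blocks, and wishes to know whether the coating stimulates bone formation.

A tethered factor acts on cells that contact it, whereas skull defects also heal from underneath. Bone from unexposed tissue therefore dilutes the response. The overall fractional change equals the sum of each region's share of new bone multiplied by its fractional change. If exposed tissue supplies a quarter of the bone and increases its output by 40%, the total rises only 10%, even before old cortex is counted. Measuring just the hole omits growth on the surrounding surfaces.

Establish the coating's reach with a labeled version, and designate the exposed regions as primary beforehand. Cut central sections that retain both surfaces and a constant length of flanking bone. Identify new bone from cement lines, staining and collagen orientation, and outline it separately on the outer surface, at the advancing edge and on the dural surface. Compare membranes within each region using animal means, and report total volume second.

In small adult mouse defects, the dural share is near 60%. That figure cannot be assumed for rabbits, so determine the shares from the plain-sheet controls.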